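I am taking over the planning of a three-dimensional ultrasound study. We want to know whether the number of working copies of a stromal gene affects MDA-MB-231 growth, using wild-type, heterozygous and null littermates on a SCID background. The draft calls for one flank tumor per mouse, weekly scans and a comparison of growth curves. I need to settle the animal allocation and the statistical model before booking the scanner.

First I need to add mammary fat pad groups for all three genotypes. However precise the scans are, they can only measure an effect that appears where we put the cells.

With this line in SCID hosts, losing stromal integrin α11 reduces fat pad growth with no detectable subcutaneous effect, though the evidence leaves room for some effect there. I don't know whether our gene will follow it. Nor can I just swap locations, because Rag1-null strain differences are seen in the flank and escape detection in the fat pad.

That gives me the following work.

1. I'll randomize mice within each genotype to the flank or the fourth fat pad, spreading litters across the six groups. Each mouse gets one tumor, and I'll calculate numbers for detecting a difference in genotype effect between sites.

2. I'll use age-matched females and the same cell preparation, dose, implantation procedure and analgesia. The scanning and anesthesia schedules must match too. Otherwise, what I call a site effect could be a handling effect.

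3. I'll have tumor outlines traced on coded scans. At the endpoint, I'll verify placement by dissection and weigh the tumors as a check on the imaging.

4. I'll model log volume with genotype, site, time and their interactions, allowing each mouse its own intercept and slope. The genotype-by-site-by-time term asks whether the gene's effect on growth rate depends on location. For final log weights, the corresponding test is genotype by site.

5. I'll present genotype ratios and confidence intervals separately for each location. Overlapping flank curves will be written up only as no effect detected in the flank.

Later cohorts can use one location if both give a similar, tightly estimated genotype gap under our conditions. Any other outcome means retaining both. For now, I'm booking scanner time for six groups.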